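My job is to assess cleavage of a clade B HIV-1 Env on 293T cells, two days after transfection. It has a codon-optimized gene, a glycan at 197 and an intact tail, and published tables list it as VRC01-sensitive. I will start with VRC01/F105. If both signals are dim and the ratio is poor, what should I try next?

I would have examined only one face of the protein, and an obscured face gives a dim signal at any abundance. Routine fixation makes neurons seem to lack nitric oxide synthase, probably by hiding its epitopes. Here the glycan could be screening the CD4 binding site, and I might spend weeks improving expression that was already fine.

VRC01 can neutralize a well-expressed, cleaved Env and still scarcely stain it. My next step is therefore 2G12 and PGT121, which bind elsewhere. I will titrate PGT151 and F105, subtract mock values, and scale each to the expression signal. With cutoffs from cleaved and uncleaved controls, high PGT151 and low F105 will mean that I keep it.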